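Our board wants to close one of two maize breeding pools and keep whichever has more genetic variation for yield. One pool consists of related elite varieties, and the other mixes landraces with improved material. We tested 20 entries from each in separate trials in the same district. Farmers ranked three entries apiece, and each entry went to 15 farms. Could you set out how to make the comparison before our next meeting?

Before comparing the pools, test by simulation whether 15 farms per entry could reveal a large spread at all. Using your actual allocations, draw entry effects with SDs of, say, 0.5, 1, 2, 3 and 4, and add normal errors with SD one. Rank within farms, run the analysis below many times, and record bias and failed fits. Make sure the range extends well past your real estimates.

Simply choosing the larger estimate could close the wrong pool. In diverse material, the best and worst entries rarely meet an upset, so their variances balloon and their weights approach zero. The more variable pool therefore loses more of its spread, and the two can look alike.

Analyse each pool this way.

1. Estimate entry means m from a Thurstonian model, with the normal residual variance fixed at one and a reference entry at zero.
2. Take covariances from the inverse observed information, and choose quasi-variances q to minimize the pairwise sum of [log(qi + qj) − log Var(mi − mj)]².
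3. Inspect q against m for exploding ends, and flag entries that were always first or last. These lack finite estimates, but excluding them would also remove the variation you care about.
4. Model m with an intercept and random entry effects by REML, using weights 1/q. The square root of the entry variance is the genetic SD.
5. Compare each estimate with the simulations to see which true SDs could have produced it. Both are in residual SD units, so comparing pools assumes similar residual variation in the two trials.

Expect to need another season. Some 30 farms per entry will generally do for a pool whose genetic SD is below double its residual SD, while a broader pool may require over 100. Those numbers come from simplified simulations and offer no correction factor. If widely different true SDs fit your result, give the board the order within each pool and ask it to postpone closure.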